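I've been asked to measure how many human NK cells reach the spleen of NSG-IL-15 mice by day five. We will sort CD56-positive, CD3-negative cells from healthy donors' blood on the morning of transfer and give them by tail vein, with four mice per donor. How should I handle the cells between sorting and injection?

Graft-versus-host disease is the obvious worry, but the sort excludes T cells and five days is too soon for it.

More interesting is that I'm moving living cells between environments, and cells bring along whatever state the previous one produced. NK cells taken straight from feeders and cytokines can arrive activated and make irradiated IL-15 mice lose weight within two days. Two to four days without cytokines can prevent that, although laboratories disagree and anyone expanding cells should pilot it.

That problem requires a period of stimulation in culture. Mine will have been in a donor's circulation that same morning, and will never meet a feeder or an added cytokine. There is no culture-induced activation to wear off.

I'll wash the sorted cells, count the viable ones, resuspend them in sterile saline and inject promptly, with ordinary welfare monitoring and no rest period.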